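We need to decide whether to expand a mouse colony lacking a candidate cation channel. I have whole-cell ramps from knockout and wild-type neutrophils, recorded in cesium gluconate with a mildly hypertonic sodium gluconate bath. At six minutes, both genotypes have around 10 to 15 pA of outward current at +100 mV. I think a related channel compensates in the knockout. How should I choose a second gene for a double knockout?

Outward current in a dialyzed neutrophil can include anions entering the cell, even in your solutions. Dialysis turns on the LRRC8A-dependent conductance without any swelling, and gluconate is roughly a sixth as permeant as chloride. Both genotypes could therefore share an anion background that hides their difference. Settle this before breeding anything.

1. Record both genotypes by amphotericin perforated patch, provided your channel can be activated without dialysis. The anion conductance stays essentially silent, although the NADPH oxidase may switch on spontaneously.
2. In those wild-type cells, test whether 100 µM NPPB alters your cation current. If it does, test 10–20 µM DCPIB.
3. Repeat the conventional recordings with the acceptable blocker continuously present and pipette ionic strength near 150 mM.
4. At six minutes, switch to a chloride bath, keeping free divalents equal and correcting junction potentials. If outward current increases, the block needs improving.

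The size of this background in your solutions has to be measured. Pursue a second gene only if knockout cells retain a cation current after these controls.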